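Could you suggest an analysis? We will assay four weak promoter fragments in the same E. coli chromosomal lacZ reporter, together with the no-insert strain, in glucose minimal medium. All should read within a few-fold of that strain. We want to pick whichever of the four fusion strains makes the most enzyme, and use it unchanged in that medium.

Readings this low make me think about the blank, since a control with output of its own can swallow a small effect on subtraction. A no-insert strain can exceed an inserted fragment's true background, making a real promoter seem absent.

That matters when you need to say how much expression comes from the promoter. You only need the strain with the highest total. Your inserts may well shift the background, but those shifts belong to the output you are choosing, and subtracting one common number cannot change the order.

Grow independent cultures side by side, harvest at matched density, and subtract the no-insert mean as usual. Compare the four means with confidence intervals and take the highest.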